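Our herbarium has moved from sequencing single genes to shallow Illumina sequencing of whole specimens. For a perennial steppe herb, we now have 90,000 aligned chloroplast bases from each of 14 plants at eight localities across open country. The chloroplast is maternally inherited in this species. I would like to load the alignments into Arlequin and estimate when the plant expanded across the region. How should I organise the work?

Your chloroplast alignment behaves essentially as one locus, so it shares a weakness of mitochondrial dating. Should pairwise distances cluster around two nonzero values, the spatial expansion model may fit the commoner cluster and go unrejected. Localities can then yield very different τ values despite a common past.

Begin with graphs. Compare each locality's distances with its fitted curve, and make a regional histogram to catch clusters that some localities have lost. Trust regional peaks only if they also turn up within localities.

A lone, consistent peak that fits well lets you use τ with bootstrap limits. Two peaks, or two sets of τ values, should never be averaged. Instead, generate 1,000 spatial coalescent datasets under each of one and two expansions, with migration reflecting seed dispersal. Judge them by their means, 95% envelopes and variation among localities.

Each supported peak's age is mode × g/(2μ × 90,000), for generation time g and a chloroplast rate μ per site per generation. Double-expansion dating has had little validation, so look for contact zones and test it against nuclear markers.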